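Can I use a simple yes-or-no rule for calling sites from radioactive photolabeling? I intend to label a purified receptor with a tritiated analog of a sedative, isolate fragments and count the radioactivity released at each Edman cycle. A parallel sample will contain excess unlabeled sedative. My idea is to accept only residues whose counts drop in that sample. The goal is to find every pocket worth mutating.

Let the drop set priority, but keep residues that lack it. Counting tritium tests the same competition as mass spectrometry, so watch for what happens in detergent-solubilized HCN1: AziPm labeling on S6 shows no clear protection by propofol despite lying next to a probable propofol site. Your rule would reject that lead.

That is one example, and ranking has not been proven to find better targets. Still, you want every plausible pocket. Start with protected residues, report reproducible unprotected ones as unresolved, and mutate around them wherever separate structural or functional evidence indicates a nearby pocket.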